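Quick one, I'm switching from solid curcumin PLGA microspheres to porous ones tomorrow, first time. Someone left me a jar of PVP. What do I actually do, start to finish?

Use the PVP as a leachable pore former, keeping dichloromethane near 2% of the bath volume. Much less gives submicron pores, while 3% or more can leave almost none, probably because PVP escapes before hardening.

Dissolve 200 mg PLGA, 60 mg PVP (ideally about 3.5 kDa, so check the jar) and your usual curcumin in 1.3 mL dichloromethane. Emulsify into 65 mL of 0.5% PVA at your usual speed, then stir overnight in the hood.

Collect, wash three times, and soak in water for two hours, changing it twice. Freeze-dry, keeping everything shielded from light.

Run a PVP-free control, compare surfaces and cut sections by SEM, and remeasure loading, since PVP carries curcumin into the washes. The best ratio may shift with your materials, so if pores are sparse, try 1.5%, 2.5% and 3%, then double the PVP. For larger, connected pores, emulsify 0.3 mL of 1–5% ammonium bicarbonate into the polymer solution first, although its alkalinity can degrade some curcumin.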